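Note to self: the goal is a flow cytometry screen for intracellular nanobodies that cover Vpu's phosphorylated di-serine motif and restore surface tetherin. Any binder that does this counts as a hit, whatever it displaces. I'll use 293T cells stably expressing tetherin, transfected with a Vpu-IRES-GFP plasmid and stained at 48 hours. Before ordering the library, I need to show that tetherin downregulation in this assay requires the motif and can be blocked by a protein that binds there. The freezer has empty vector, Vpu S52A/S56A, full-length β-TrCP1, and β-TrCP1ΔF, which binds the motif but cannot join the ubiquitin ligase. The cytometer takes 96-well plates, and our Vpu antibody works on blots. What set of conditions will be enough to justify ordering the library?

The screen will accept any binder that covers the motif and restores tetherin, so the pilot has two things to establish. Downregulation must depend on the serines, and a protein occupying that site must reverse it enough to detect by flow. The straightforward comparison is empty vector, wild-type Vpu, S52A/S56A, and wild-type Vpu with β-TrCP1ΔF.

Suppose that all looked convincing and the library still proved a bad purchase. The likeliest flaw in the pilot would be that ΔF had raised tetherin for some reason other than binding Vpu. Adding a second plasmid could lower Vpu expression, or ΔF could affect tetherin indirectly by interfering with the cell's own β-TrCP substrates. Equal DNA amounts and matched GFP gates largely deal with the first, since GFP and Vpu share a transcript. The second seems unlikely to mimic a large rescue, and pairing ΔF with the mutant it cannot bind would expose it cheaply.

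Rescue by ΔF would leave open whether it works by excluding the ubiquitin ligase or by displacing something else, such as a trafficking adaptor. Full-length β-TrCP1 might help separate those explanations, but either counts as a hit here. No result with it would change the order, so it can stay in the freezer. A Vpu blot also adds little, since blocking ligase recruitment is unlikely to remove Vpu protein.

The mutant may retain some activity through transmembrane binding to tetherin. That is acceptable provided the gap between mutant and wild type is wide enough to screen, and it makes the mutant the realistic benchmark for rescue.

I would run those four conditions, with S52A/S56A plus ΔF as the one added check, in triplicate wells with total DNA equalized. Stain at 48 hours and compare surface tetherin at matched GFP among the Vpu samples, using empty vector as the baseline. Order the library if wild type clearly lowers tetherin, the mutant loses most of that effect, and ΔF moves wild type well toward the mutant while barely changing the mutant itself. I am confident that this is enough to justify the purchase, though it cannot promise that the library contains a suitable binder.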